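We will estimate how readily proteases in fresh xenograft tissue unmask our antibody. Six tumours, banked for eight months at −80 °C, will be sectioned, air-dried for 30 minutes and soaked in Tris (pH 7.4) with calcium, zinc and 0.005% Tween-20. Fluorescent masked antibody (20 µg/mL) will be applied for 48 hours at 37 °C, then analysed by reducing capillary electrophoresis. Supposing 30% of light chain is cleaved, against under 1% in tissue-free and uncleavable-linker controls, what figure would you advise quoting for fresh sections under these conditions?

If 30% proved wrong for fresh tissue, where would I look? The tissue-free control shows that the antibody is stable, and the uncleavable control places the cut in the linker. Neither sees what banking did to the tumours.

My first suspect would be protease loss during storage. Assuming roughly first-order cleavage, a true fresh value of 50% would require about half the activity to have disappeared. That seems unlikely. The usual unmasking enzymes, such as matrix metalloproteinases, matriptase and urokinase, generally keep well in intact tissue at −80 °C, where degradation is extremely slow. One thaw and brief drying are mild treatments, and the buffer supplies the metals that metalloproteinases need.

Could freezing instead inflate the figure by releasing intracellular proteases? They would have to supply a sizeable share of the cleavage, but most lysosomal enzymes work poorly or decay at pH 7.4, and there is no added reductant to sustain cysteine proteases. Fresh sections would also leak their contents during 48 hours in this buffer, so I expect little difference.

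I would quote about 30% light-chain cleavage in 48 hours for fresh sections under these conditions, giving the spread across the six tumours and noting that it was measured on frozen tissue.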